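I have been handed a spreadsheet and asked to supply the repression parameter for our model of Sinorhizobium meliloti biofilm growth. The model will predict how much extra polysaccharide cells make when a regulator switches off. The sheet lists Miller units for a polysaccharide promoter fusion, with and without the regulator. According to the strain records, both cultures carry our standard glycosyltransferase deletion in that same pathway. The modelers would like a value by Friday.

A quick ratio could build strong repression into a model of cells that have almost none. My numbers come from a blocked pathway, and the block itself may change how the promoter responds to losing the regulator. Every downstream prediction would inherit that error. I know of only thin evidence for this, so I need a direct check in our organism.

I will request the same fusion in the wild type and the regulator single mutant, and run both beside the existing pair under the biofilm conditions being modeled. I will homogenize whole cultures and compare aliquots. If lumps remain, everything gets lysed and normalized to protein.

The parameter must come from the intact pair, as mutant activity divided by wild-type activity. I will also record absolute differences and test the regulator-by-background interaction on log activity. If the backgrounds agree, the spreadsheet is usable. If only the blocked pair responds, I will have those strains rebuilt and keep their ratio out of the model.

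On Friday I can say that the value for normal biofilms still needs measuring.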